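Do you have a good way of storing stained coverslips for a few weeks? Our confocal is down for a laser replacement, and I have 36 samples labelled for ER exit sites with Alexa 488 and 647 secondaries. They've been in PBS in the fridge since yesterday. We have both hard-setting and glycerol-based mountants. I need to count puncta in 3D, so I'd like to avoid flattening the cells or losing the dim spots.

Mount them today in the glycerol-based medium, seal them and keep them flat in the dark at 4°C. They should be fine for a few weeks, and a day in PBS will have done no harm. Hard-setting media shrink as they cure and can flatten cells.

1. Check that the mountant is non-setting and contains antifade. Original Vectashield can dim Alexa 647, so if that's what you have, use SlowFade Diamond or 90% glycerol with 0.5% n-propyl gallate, buffered to about pH 8.

2. Post-fix in 4% paraformaldehyde for 10 minutes, then wash three times in PBS. This is optional, but helps keep antibodies on the dim spots.

3. Wick off the PBS and lower each coverslip onto 5 to 8 µl of mountant (for 12 mm coverslips), without pressing.

4. Blot the excess and seal all round with nail varnish, checking for gaps the next day.

Treat all 36 alike and image mixed conditions in each session, so that any fading doesn't look like a difference in puncta number. Let the slides reach room temperature first to limit drift during z-stacks.

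If you need to order mountant, post-fix and hold them in PBS with 0.02% sodium azide, in a Parafilm-sealed, foil-wrapped plate in the fridge.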